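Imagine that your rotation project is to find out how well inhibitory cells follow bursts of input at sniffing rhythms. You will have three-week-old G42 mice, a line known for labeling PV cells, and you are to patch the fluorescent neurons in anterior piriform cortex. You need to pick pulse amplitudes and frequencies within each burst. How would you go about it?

A rushed experiment would report failing fast-spiking cells, when these cells aren't fast-spiking to begin with. They adapt, have broad spikes, and show about sevenfold the resistance and a third the top rate of their neocortical counterparts. So first patch five or so in each region, within the same slices, and compare resistance, spike width and top rate. If only piriform departs from the literature, design your pulses from your own data and stain for PV. And even if everything matches, compare with local PV-Cre cells before speaking for the class.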